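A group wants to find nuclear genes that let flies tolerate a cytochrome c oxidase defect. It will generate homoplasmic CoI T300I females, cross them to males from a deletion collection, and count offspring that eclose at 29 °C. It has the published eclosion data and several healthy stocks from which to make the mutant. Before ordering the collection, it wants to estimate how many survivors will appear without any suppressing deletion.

Start from how a survivor arises. Each offspring receives its mother's entire mtDNA, including T300I and every variant the donor already had. Among these is CoIII residue 109. Leucine is harmless alone but makes T300I block eclosion at 29 °C, whereas proline rescues the mutant.

Let N be the number of eggs, f the fraction from leucine mothers, and L and P the mutant's eclosion probabilities with leucine and proline. Then:

Expected background survivors = N × [f × L + (1 − f) × P].

The published lethality describes only L, which is near zero. P should be near the control value. Because a line descends from one homoplasmic founder, f is either one or zero, and no choice of fathers changes it. Most stocks, including the tested w1118, have proline. An unchecked donor therefore probably gives N × P survivors, making nearly every deletion look like a suppressor.

It follows that the group must set f to one. Compare donors' mtDNA coding regions with the original mutant's, choose the closest homoplasmic leucine match, and pass it through females. Confirm both sites, then measure L in a pilot cross before setting a threshold for hits.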